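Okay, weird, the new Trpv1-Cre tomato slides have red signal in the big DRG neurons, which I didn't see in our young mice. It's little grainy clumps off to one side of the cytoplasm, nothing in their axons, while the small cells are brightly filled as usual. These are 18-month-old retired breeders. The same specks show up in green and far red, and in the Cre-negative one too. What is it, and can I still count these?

That's lipofuscin, the autofluorescent pigment that accumulates in ageing neurons. Its appearance in every channel and in the Cre-negative mouse rules out real tomato labelling. You can still count the slides.

1. Score cells as positive only if they have diffuse red filling, and treat those with granules alone as negative. A true positive can contain both.

2. Set your threshold on the Cre-negative section at identical settings. For automated counts, use the green channel to mask the granules.

3. If it obscures dim cells, apply TrueBlack at 1x in 70% ethanol for about 30 seconds after staining, rinse in PBS and use an aqueous mountant. Avoid detergent afterwards, which strips it out, and try a spare slide first, since it can dim tomato a little.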